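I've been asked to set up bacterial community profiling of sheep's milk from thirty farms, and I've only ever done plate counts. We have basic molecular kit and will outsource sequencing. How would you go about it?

I'd use 16S rRNA amplicon sequencing, extracting the DNA yourself and leaving PCR and library preparation to a provider experienced with low biomass samples. Pilot about six milks first, because sheep's milk is fatty and often has little bacterial DNA relative to host DNA.

For farm comparisons, collect 50 mL of mixed bulk tank milk on three separate days per farm, at similar lactation stages. Transport it on ice, do plate counts that day and freeze aliquots at -80 °C.

Spin 10 mL at about 5,000 g for 20 minutes at 4 °C, remove the fat with a sterile swab, and wash the pellet in PBS. EDTA helps clear a bulky casein pellet. Extract with a bead-beating kit such as DNeasy PowerFood, elute in 50 µL and quantify by Qubit. Mix farms across batches, include a blank in each, and sequence these alongside a whole-cell mock community, because reagent contaminants can dominate clean milk.

Beads alone can under-represent Staphylococcus and Streptococcus despite good yields, so digest first with lysozyme plus mutanolysin (37 °C), then proteinase K (55 °C), for 30 minutes each. This may not hold for every lab or milk, so compare pilot profiles with and without enzymes. Try gentle and hard beating too, keeping whichever best reproduces a mock containing both genera, Gram-negatives and Corynebacterium.

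Request V3 to V4 sequencing with paired 300 base reads, aiming for 50,000 per sample. Analyse with DADA2 and SILVA, removing host and mitochondrial reads and accounting for repeat sampling of farms.

Expect genus-level proportions that include dead cells, so keep your plate counts. Choose full-length 16S if species matter, or targeted qPCR or culture for particular pathogens.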